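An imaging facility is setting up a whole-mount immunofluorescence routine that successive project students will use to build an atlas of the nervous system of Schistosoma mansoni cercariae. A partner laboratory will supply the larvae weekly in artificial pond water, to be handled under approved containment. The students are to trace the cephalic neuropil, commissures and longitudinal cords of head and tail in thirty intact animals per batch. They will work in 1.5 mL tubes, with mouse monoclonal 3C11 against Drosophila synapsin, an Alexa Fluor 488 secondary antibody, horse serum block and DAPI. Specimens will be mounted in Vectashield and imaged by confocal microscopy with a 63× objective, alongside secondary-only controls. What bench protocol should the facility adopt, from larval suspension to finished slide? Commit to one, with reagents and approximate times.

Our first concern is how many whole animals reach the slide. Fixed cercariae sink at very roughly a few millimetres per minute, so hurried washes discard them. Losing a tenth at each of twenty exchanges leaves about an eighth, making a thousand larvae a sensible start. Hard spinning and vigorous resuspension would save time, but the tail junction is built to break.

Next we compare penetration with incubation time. Overnight should suffice once the tegument is permeable, but which treatment spares synapsin? Here we rely on limited experimental evidence rather than deduction: proteinase K weakens labelling, by an unmeasured amount, whereas SDS alone admits antibody. We therefore omit protease.

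Under containment, we fix a thousand larvae in 4% formaldehyde for two hours. We rinse in PBS with 0.3% Triton X-100, always allowing ten minutes for settling. Next comes 1% SDS in PBS for 20 minutes at room temperature, another rinse, and two hours in 5% horse serum. We apply 3C11 (about 1:50, omitted from controls), then secondary (1:500) with DAPI, each overnight at 4 °C followed by over two hours of washing. Finally, we mount in Vectashield.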